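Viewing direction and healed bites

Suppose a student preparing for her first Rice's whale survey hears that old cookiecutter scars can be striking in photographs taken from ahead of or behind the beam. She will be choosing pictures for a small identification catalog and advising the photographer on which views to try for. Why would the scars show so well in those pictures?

The cause is unsettled. These scars are depressions, so shading may bring out their relief at an angle. Alternatively, the helpful pictures may just be closer, better illuminated or show more flank, with angle contributing nothing.

The student can test whether angle helps by going to the unsorted photographs. She should pair an oblique and a broadside image of each scar, taken during one surfacing at comparable range and sharpness. Two examiners who have not been told the idea then rate legibility in random order. An oblique advantage supports asking for such shots, a tie supports merely retaining them, and a disadvantage favors broadside shots, with the others covering gaps.

Her catalog need not wait for the answer. Oblique pictures can help identify these whales, especially those with featureless fins, and an angle limit meant for fins wastes that evidence. She should rate picture quality apart from fin presentation and require two concurring examiners, one conspicuous feature and, for featureless fins, multiple body marks. Every frame with a legible mark should stay.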